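Spectral fitting is used to count the radicals formed in a flavoprotein, usually with reference spectra recorded from each protein alone. A binding partner can, however, weaken the radical's absorbance, perhaps by shielding the flavin. Since the references cannot change, the fit lowers the count instead.

In MRI measurements of brain blood flow, signal is commonly divided among tissues on the premise that cerebrospinal fluid supplies none. Labelled water does reach the fluid, and its signal is mostly credited to adjacent grey matter, inflating the flow there. Both methods treat an uncertain quantity as known, and the quantity being sought takes up the discrepancy.

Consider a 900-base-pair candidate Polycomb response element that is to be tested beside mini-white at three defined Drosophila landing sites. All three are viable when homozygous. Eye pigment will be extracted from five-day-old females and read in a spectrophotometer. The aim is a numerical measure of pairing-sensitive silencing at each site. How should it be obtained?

Silencing is a shortfall from an expected value, so any fault in the expectation becomes a fault in the result. The unsilenced gain from one copy to two is the counterpart of the reference spectrum or the fluid signal, and it is tempting to set it at two.

In practice, mini-white alone approximately doubles at some sites and gains some four- to twelvefold at others. The range rests on limited evidence and is unexplained. Imposing two would understate silencing by a different amount at each site, and could erase it altogether.

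The gain must therefore be measured. Integrate the otherwise identical empty reporter at every site, and assay heterozygotes and homozygotes of each line, using 30 to 50 age- and sex-matched heads per extraction. Calculate:

Score = (test heterozygote/test homozygote) ÷ (control heterozygote/control homozygote).

If the test line doubled and its control rose sixfold, the score would be (1/2) ÷ (1/6) = 3, where 1 means no pairing-sensitive silencing. Report each site's score with its four pigment values and their propagated uncertainty.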